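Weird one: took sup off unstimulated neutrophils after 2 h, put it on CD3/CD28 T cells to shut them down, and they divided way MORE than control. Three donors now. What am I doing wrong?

Probably just collecting too early. Neutrophils can release a small, unidentified stimulant of activated T cells within minutes, whereas their arginase needs two to three days to deplete enough arginine to suppress. A two hour supernatant can therefore boost division even with plenty of arginase in it.

Still, rule out two artifacts. One is a mismatched control, where the supernatant wells get fresher medium or different serum. Incubate the same medium without cells, process it identically and add the same fraction. The other is carryover of cells or platelets, since even a few monocytes can help CD3 responses. Check purity, spin at 300 g, respin at 2,000 g and filter at 0.22 microns.

On one plate, compare the matched control with filtered and unfiltered supernatant at 10, 25 and 50 percent, with and without CD3/CD28. Read dye dilution and absolute live counts. If your control divides poorly, titrate the stimulus, because weak activation exaggerates any help. A dose-dependent boost that survives filtering and purer neutrophils fits a released factor. If you use dialyzed serum, compare complete serum, since the factor may replace a missing nutrient.

To get suppression, condition about 2.5 million cells per mL for 72 hours and use it undiluted. RPMI contains about 1 mM arginine, so use medium with about 150 micromolar and dialyzed serum. The crossover may differ in your hands, so also collect at 24 and 48 hours, with and without 1 mM nor-NOHA from the start, plus inhibitor-only controls.

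Alternatively, release granules with cytochalasin B plus fMLP, with a drug-only control, or use freeze-thaw lysate to avoid drug carryover. Preincubate either with low-arginine medium at least overnight. Failing that, coculture activated neutrophils directly with the T cells.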